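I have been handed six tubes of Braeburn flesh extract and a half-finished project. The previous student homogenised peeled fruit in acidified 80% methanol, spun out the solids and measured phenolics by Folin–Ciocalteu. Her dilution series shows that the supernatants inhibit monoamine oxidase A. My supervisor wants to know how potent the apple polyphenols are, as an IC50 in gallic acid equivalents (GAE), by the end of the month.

Fitting her curves would credit everything in the tube to polyphenols. But apple thaumatin-like protein survives this solvent and the spin, and the isolated protein fraction inhibits monoamine oxidase A itself. I need a separation first.

I'll run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE beside plain sample buffer, looking for a Coomassie band near 33 kDa. Naming that band firmly would take mass spectrometry.

Then I'll load 1 mL onto our 120 mL Superdex 75 column, at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Protein should appear at 280 nm around 0.6 column volumes. I mustn't stop early, because polyphenols lag to about 0.9 and 1.3 volumes. The last pool needs 1 mL of 1 M NaOH, followed by prompt neutralisation.

Once those pools show no band, I'll remeasure their GAE and assay them alongside crude extract and protein, with matched blanks. Their IC50s answer my supervisor's question. The protein's potency goes in protein units, with a note that bound polyphenols might contribute.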